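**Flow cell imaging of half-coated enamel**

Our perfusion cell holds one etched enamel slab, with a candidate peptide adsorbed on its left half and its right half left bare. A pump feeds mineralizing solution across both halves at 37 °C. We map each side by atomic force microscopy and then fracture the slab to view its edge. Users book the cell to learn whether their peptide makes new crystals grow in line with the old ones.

Perfuse with artificial saliva for about six days before rejecting any peptide.

1. Reserve concentrated calcium phosphate for comparison runs. Even with trace fluoride, it can cover both halves in disordered mineral, probably through spontaneous precipitation.
2. Refill the reservoir with fresh medium daily, because guided growth needs days of steady supply.
3. Inspect the fractured edge for aligned crystals joining the enamel, since surface maps cannot establish continuity.
4. If both halves look jumbled, question the feed first, as it may be hiding a working template.

Evidence covers only one peptide family, so compare both feeds yourself.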